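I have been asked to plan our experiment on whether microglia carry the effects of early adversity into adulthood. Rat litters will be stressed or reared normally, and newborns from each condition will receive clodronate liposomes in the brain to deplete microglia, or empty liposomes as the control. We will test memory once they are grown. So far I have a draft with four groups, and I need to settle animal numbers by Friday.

The natural first move is to look for a deficit in stressed controls that disappears with clodronate. But microglia engulf empty liposomes, and those pups also undergo anesthesia and injection. If stress harms memory only alongside a second challenge, clodronate could prevent a deficit that my procedure helped create.

So I need eight groups: uninjected, saline, empty liposomes and clodronate, each under both rearing conditions. Within each treatment and sex, I will subtract the normally reared mean from the stressed mean, then compare those differences using interaction contrasts with confidence intervals.

Similar deficits in all three controls, shrinking with clodronate, would support a microglial role in stress alone. A deficit only with empty liposomes would point to the vehicle, and one shared only with saline would point to the procedure.

This interaction is still a hypothesis, so I will also compare microglia about 24 hours after saline or empty liposomes, including the percentage of unbranched cells. Finally, I must check how long depletion lasts and whether it impairs unstressed rats.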